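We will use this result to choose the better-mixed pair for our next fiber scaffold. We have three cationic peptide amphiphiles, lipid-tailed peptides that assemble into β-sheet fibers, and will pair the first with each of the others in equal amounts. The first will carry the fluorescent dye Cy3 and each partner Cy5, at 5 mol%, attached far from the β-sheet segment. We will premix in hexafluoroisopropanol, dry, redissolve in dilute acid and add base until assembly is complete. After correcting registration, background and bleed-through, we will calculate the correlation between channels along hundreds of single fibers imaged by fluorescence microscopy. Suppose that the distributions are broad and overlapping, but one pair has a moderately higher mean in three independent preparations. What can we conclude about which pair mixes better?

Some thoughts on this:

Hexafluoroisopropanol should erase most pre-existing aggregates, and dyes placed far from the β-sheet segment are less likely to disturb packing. Less likely is not the same as harmless, though. Does using the same dyes in both pairs cancel their influence? Only if Cy5 affects both partners equally, and they are different molecules. A large, hydrophobic dye could alter each one's balance of attraction and repulsion differently. Since the microscope sees only labeled molecules, keeping them sparse does not guarantee that they represent the rest.

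I could not tell from the design whether this effect is large enough to matter. Measurements on such amphiphiles, though few so far, indicate that it can be: exchanging Cy3 and Cy5 can shift both the mean correlation and its distribution, even with this loading and placement. Three preparations would simply repeat that bias.

I am confident that you cannot yet rank the unlabeled pairs. Choose using dye-free fibers, looking for agreement between circular dichroism that departs from the weighted average of the pure components and hydrogen/deuterium exchange rates that converge for the two monomers. Use the images as support only if their ranking survives a dye swap.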